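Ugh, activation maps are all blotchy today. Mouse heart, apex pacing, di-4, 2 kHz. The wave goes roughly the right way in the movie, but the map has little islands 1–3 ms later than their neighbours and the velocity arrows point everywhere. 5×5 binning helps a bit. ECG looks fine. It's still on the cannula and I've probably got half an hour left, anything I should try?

It's most likely low signal-to-noise, with the software picking the wrong point on each upstroke. That would explain why binning helps.

Take a minute to compare raw traces from an island and its neighbour over several beats. If they're noisy and the islands move, refocus, open the aperture, check the filters and raise the light until the brightest pixels reach about 80% of saturation. If it's still dim, give another dose of di-4, around 10 to 20 µl of 1 to 2 mM stock in 1 ml of warm perfusate, slowly over a few minutes. Failing that, drop to 1 kHz and double the exposure.

If the islands stay put, look for twitching, bubbles or glare. Clear the optical path and top up your uncoupler if it's moving, doing that early because it takes ten minutes. Fixed patches with slow upstrokes suggest poor perfusion, so check pressure and flow.

Whatever you find, save 50 to 100 steadily paced beats with the stimulus channel now, and again after each fix, keeping the light off between runs. Averaging 50 aligned beats cuts random noise about sevenfold, and timing activation at 50% of the upstroke is more forgiving than maximum dF/dt. Both can wait until the heart is off.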